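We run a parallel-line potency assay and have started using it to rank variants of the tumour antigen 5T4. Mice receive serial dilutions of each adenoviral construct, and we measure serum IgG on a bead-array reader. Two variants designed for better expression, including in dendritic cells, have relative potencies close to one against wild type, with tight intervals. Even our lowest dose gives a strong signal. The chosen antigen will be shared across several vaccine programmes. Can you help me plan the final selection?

Hold on to both variants until you have compared them outside the adenovirus. Your intervals describe potency in that vector in mice, and other programmes may get a different ranking. A dilution series mainly varies how many cells are transduced. If each cell makes abundant antigen from any of the constructs, the lines can coincide despite a real difference in design, however precise the reader is. This is a proposed explanation with little evidence behind it, and the size of gain that can be hidden is unknown.

Put most of your effort into a less potent immunisation. As your endpoint is antibody, start with 5 µg of purified protein in squalene emulsion. However, injected protein bypasses expression in the animal, so your expression variants also call for mRNA in lipid nanoparticles, initially 1.5 µg intramuscularly for both prime and boost. This lets you examine T cells too. Pilot wild type to place its response above background and comfortably under the adenoviral signal.

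Plan on around ten animals per arm, then apply n ≈ 16(s/log10 F)². Here s is the standard deviation of log10 titres and F is the smallest fold increase that would change your choice. For example, s = 0.25 and F = 2 give about 11, before an allowance for multiple comparisons. Coat the beads with wild-type 5T4 for all sera, and report each variant's ratio to wild type, with its confidence interval, format by format.

Alongside this, expose human monocyte-derived dendritic cells to all three vectors, using about six donors as their own controls. Record surface 5T4 and viability at 48 hours and, where possible, autologous T cell expansion. This can expose a benefit that mice lack.

Select a variant whose advantage repeats and which is no worse in the intended vector, after verifying its fold with conformation-specific antibodies. Eliminate one when the sensitive assays also exclude a worthwhile increase. Each programme should then test tumour protection in its own final format.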